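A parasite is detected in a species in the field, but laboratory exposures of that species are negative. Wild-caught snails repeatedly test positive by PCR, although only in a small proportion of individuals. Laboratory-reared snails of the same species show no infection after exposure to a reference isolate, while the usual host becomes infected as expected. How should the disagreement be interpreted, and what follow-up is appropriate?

Most likely the species is an occasional host and the experiment missed it, although PCR alone cannot prove infection. The control validates the exposure, but only for that isolate.

- Susceptibility may be rare or genotype specific. Zero infections among 30 snails is compatible with 10% prevalence, so expose 100 or more juveniles from positive sites to a local isolate, alongside the usual host.
- The DNA may come from ingested or aborted parasites. Hold wild snails in clean water for a week, then test gut and other tissues separately.
- The primers may detect a relative or contamination, so include extraction blanks.

Sequence existing positives first, as this is quickest, then look for development by histology or shedding. Until you see it, report "parasite DNA detected, host competence unconfirmed".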